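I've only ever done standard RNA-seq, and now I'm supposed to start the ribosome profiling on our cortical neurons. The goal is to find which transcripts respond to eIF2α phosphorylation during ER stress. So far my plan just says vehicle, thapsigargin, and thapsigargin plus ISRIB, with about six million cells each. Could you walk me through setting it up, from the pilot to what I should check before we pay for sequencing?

Keep those three conditions, and add ISRIB alone and thapsigargin plus a PERK inhibitor (2 µM GSK2606414). In cortical neurons, ISRIB can partly restore general translation while leaving ATF4 induced, so relying on ISRIB reversal could miss real targets. Plan on at least three independent dissections, each with matched RNA-seq to separate translation from transcript abundance.

That split may not hold in your cultures, so first pilot 10 to 200 nM thapsigargin for one and two hours, alone, with 200 to 500 nM ISRIB, or with GSK2606414. Read ATF4 and puromycin incorporation. Strong stress overwhelms ISRIB, so choose the mildest treatment that raises ATF4 and lowers incorporation, with ISRIB improving incorporation and GSK2606414 suppressing ATF4.

Next, take one practice sample through a published protocol, such as McGlincy and Ingolia's. Six million neurons is usually workable. Skip cycloheximide pretreatment, which distorts footprints. Rinse cold, lyse immediately with 100 µg/mL cycloheximide in the buffer, and reserve a tenth for RNA-seq. Titrate RNase I until polysomes collapse to monosomes, pellet through sucrose, and gel-purify fragments of about 26 to 34 nucleotides. Use UMIs and rRNA depletion, and switch to a low-input kit if yield is poor.

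Before paying for depth, check library size and adapter dimers, then sequence a few million reads. Look for a peak around 28 to 31 nucleotides, three-nucleotide periodicity and mostly coding-sequence mapping among mRNA reads. Use the usable fraction to budget for roughly 20 million footprints per sample.

Atf4 and Ppp1r15a should gain translation efficiency, with GSK2606414 blunting the gain even if ISRIB doesn't. Standard normalization hides global repression, so add a foreign lysate spike-in before digestion if you want to measure that.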